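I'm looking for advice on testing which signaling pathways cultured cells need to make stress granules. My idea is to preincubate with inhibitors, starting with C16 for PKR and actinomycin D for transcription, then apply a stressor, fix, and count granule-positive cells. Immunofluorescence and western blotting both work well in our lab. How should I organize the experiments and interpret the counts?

People usually match each inhibitor to its target and read granule loss as a requirement for that target, but this overlooks changes in where RNA-binding proteins reside. An hour of 5 μM C16 can all but eliminate granules even under arsenite, which mainly uses HRI, and eIF2α phosphorylation does not fall. Both your drugs drive nuclear HuR and TIA-1 into the cytoplasm, where they may bind the free mRNA that granules need.

Make localization your first measurement. Stain HuR with each drug alone and with stress, and calculate mean nuclear intensity over mean cytoplasmic intensity for every cell. A ratio lower than vehicle signals relocation. Use previously unstressed cultures, since recent recovery from arsenite has the same effect.

Next, quantify granules through endogenous YB-1. HuR and TIA-1 have shifting backgrounds, and overexpressed YB-1 inhibits assembly. Subtract surrounding cytoplasmic intensity from mean granule intensity, then multiply by total granule area.

Graph this against the HuR ratio across concentrations and preincubation times. To implicate a target, find conditions that inhibit it with HuR unmoved, or deplete it genetically. Do not assume that less C16 solves the problem.

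Blot phospho-eIF2α alongside. Persistence despite granule loss puts the block downstream or in a parallel process.

Then use a second trigger, such as puromycin (2.5 μg/ml) with VER-155008 (10 μM), and wash out the inhibitor under continued stress. For C16, allow about an hour for nuclear HuR and granules to return.

Finally, enucleate some cells. After one hour in 1 μM cytochalasin D, centrifuge coverslips upside down (8,000 × g, 25 minutes, 34°C), wash, and allow an hour's recovery before treatment. Suppression confined to intact neighbors shows that the nucleus is required. This is known for actinomycin D only.

Treat HuR as a warning sign, since support is correlative and from one cell line. C16 could also affect RNA-binding protein phosphorylation, and polysome-trapping drugs such as cycloheximide work differently.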